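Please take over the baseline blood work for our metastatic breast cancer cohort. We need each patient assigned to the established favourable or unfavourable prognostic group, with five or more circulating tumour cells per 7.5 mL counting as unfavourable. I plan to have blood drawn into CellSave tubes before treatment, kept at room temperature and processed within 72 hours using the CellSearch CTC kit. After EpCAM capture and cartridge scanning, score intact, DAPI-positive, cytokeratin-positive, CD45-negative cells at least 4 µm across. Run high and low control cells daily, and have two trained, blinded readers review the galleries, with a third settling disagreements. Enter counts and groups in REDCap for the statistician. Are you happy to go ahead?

A prognostic threshold only carries over when the patients and measurement match those behind it, so I start there. Five cells per 7.5 mL was established for metastatic breast cancer using CellSearch, with blood taken before a new line of treatment. Your disease setting, platform, volume and timing all match.

My main biological concern is that capture depends on EpCAM and identification on cytokeratin. Tumour cells that have become more mesenchymal can lose both, so some will be missed, perhaps especially in triple-negative disease. That would matter if we needed a complete census of circulating tumour cells. However, the established groups were defined with the same blind spot, and adding other capture markers would produce counts to which the threshold no longer applies.

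I then consider whether cells will deteriorate while waiting. They could in ordinary EDTA tubes, but CellSave tubes contain a preservative and are specified for up to 96 hours at room temperature, so 72 hours is comfortably inside the limit. Fixation prevents culture and compromises some RNA work, neither of which we need. Drawing before treatment also avoids a therapy-induced fall in the baseline count.

Could leukocytes or debris push someone over the threshold? Requiring an intact, nucleated, cytokeratin-positive, CD45-negative cell of at least 4 µm is the standard protection, and adjudication addresses ambiguous images, which matter most at four versus five cells. Sampling variation will still affect patients near that boundary, but it was equally present when the groups were defined. Daily high and low controls should reveal failures of capture or staining.

I am happy to go ahead as planned. I am confident that the risk of misclassification is no greater than is inherent in the established test, because we would be using it on the specimens and for the purpose it was designed for.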